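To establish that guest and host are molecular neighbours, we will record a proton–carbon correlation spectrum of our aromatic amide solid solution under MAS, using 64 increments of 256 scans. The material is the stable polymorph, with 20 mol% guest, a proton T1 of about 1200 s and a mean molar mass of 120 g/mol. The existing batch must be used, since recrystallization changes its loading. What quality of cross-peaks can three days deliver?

Review. This design asks for many thousands of readings from a sample that recovers sluggishly from each. Under a fixed deadline, such a design must give up either readings or recovery, and both cost sensitivity. Fitting 16,384 scans into three days leaves about 16 s apiece, in which the protons regain little more than 1% of their magnetization. Expect the weak host–guest cross-peaks to be lost, which could be misread as segregation.

The batch can be doped as a dry powder. Milling with a little copper(II) chloride can shorten T1 to around 1 s with the polymorph retained, an effect probably spread by spin diffusion. The whole experiment would then take about six hours.

Please add a step in which 100 mg is milled with 1.8 mg of anhydrous CuCl2 (1.6 mol%) for 30 minutes at 30 Hz. Because milling could itself change the mixing, require unchanged diffraction peak positions, as well as no halo or new phase. Check that linewidths still permit the correlation experiment, then measure T1 and set the delay to 1.3 times it.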